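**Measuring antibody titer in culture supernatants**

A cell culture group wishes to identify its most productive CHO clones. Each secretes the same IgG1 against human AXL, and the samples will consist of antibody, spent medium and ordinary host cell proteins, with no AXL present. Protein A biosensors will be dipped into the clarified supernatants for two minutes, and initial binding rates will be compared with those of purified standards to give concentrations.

The standard calibration is appropriate for these samples. Protein A measurements need additional care when a captured antibody goes on to bind its antigen, because some antibodies then leave the sensor faster. A reference in buffer does not share that loss, and kinetic curves can level off without having reached equilibrium. This is why new antibody–antigen pairs are screened before capture kinetics are trusted.

These supernatants contain no target, so no antibody–antigen complexes can form. The sensor sees free antibody in both samples and standards, and the initial binding rate reflects concentration in the usual way.

1. Prepare a dilution series of the purified antibody that spans the expected titers. Use medium matched to the samples, so that matrix effects are similar in both.
2. Dilute the clarified supernatants into that range. Include a medium blank and a control of known concentration.
3. Hydrate the sensors in the matching medium for at least ten minutes, and let the plate reach the assay temperature.
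4. Read standards and samples in replicate for two minutes at the same shaking speed, since mixing affects the binding rate.
5. Calculate the initial rate over the same time window for every well, correct for the blank, and fit the standard curve.
6. Check that the known control falls within the laboratory's acceptance limits. Dilute and reread any sample above the highest standard.
7. Interpolate each sample's concentration and multiply it by the dilution factor.

A prolonged antigen exposure would test a condition that never occurs in this assay, and there is no reason to change the sensor chemistry. The group should accept the protein A titers and use them to rank its clones.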